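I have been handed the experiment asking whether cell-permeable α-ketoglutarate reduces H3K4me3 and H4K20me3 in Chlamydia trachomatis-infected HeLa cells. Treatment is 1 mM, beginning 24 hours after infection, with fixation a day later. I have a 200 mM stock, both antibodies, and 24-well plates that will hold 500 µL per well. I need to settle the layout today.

My habit would be to make up treatment medium and swap it in. But feeding at that point blunts the later rise in both marks. One unproven explanation is that it restores demethylase cofactors, including the very metabolite I am testing. Swapping the vehicle wells too would keep things fair, yet I would be studying a diminished phenotype without knowing it.

So I will keep the spent medium. The stock volume is well volume × target / (stock − target), or 500 × 1 / 199, about 2.5 µL. I will premix that with 100 µL borrowed from the same well and return it, doing likewise with solvent.

Above all, I need infected wells that I leave alone. With treated, vehicle, and feed-only wells, plus mock versions of all four, triplicates fill one plate.

I will read the wells I left alone first, to confirm hypermethylation. Against those, feed-only wells tell me what feeding costs, and vehicle wells tell me whether my handling was harmless. Then I can assess treatment, alongside inclusion fluorescence in case bacterial load changed.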